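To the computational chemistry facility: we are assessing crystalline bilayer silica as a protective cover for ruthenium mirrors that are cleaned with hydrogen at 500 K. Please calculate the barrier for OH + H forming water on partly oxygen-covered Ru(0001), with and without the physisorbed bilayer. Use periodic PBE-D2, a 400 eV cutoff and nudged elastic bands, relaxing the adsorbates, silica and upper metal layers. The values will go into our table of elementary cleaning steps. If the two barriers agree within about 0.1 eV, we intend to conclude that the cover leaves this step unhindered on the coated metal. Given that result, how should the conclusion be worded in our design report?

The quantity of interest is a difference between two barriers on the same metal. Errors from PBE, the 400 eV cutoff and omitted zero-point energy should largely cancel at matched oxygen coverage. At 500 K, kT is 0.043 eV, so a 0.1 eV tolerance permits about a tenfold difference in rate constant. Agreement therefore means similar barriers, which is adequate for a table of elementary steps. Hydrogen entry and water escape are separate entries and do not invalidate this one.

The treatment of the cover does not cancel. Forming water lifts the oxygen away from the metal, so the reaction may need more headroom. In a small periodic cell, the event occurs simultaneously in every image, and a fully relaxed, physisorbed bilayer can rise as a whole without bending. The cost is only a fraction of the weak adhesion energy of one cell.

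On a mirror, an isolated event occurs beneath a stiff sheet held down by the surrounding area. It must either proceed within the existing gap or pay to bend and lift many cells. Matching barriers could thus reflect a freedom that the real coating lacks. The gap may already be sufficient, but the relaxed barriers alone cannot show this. What if the sheet finds its headroom by moving sideways? The bilayer is a network of open rings, so a small translation can place a ring centre over the transition state with little change in height. Full relaxation allows that for every intermediate, whereas a coating anchored elsewhere may be unable to oblige. Nothing in the request establishes its lateral position. The informative comparison therefore fixes each silica atom's x and y at their starting values, leaving z free so that no artificial squeeze is added.

That argument identifies the assumption without sizing it. The penalty can exceed half an electronvolt, far beyond the proposed tolerance, but this is solely a finding from numerical experiment, and the supporting evidence is limited. The extra band would give the figure for this cell.

The report should read: “PBE-D2 barriers for OH + H agree within about 0.1 eV when the bilayer can slide freely. Its registry on the mirror is unknown, and lateral pinning could raise the barrier substantially.” Any general statement should wait for the laterally constrained band and quote both limits.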